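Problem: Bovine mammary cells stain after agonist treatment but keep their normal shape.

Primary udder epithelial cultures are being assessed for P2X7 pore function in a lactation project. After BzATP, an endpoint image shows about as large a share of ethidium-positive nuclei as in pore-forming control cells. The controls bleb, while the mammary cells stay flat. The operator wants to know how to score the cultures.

**Likely cause:** Staining without blebbing stands out because ethidium was the only dye used. This small cation can reach control-level counts in cells that exclude larger molecules.

**Action:** Film ethidium and TO-PRO-3 uptake in parallel wells of both cultures for at least 20 minutes, including vehicle and BzATP with and without a P2X7 antagonist. Compare when uptake starts and how many attached cells stain.

**Scoring:** Antagonist-sensitive entry of both dyes supports a canonical pore. If TO-PRO-3 enters only the controls, record no detectable large pore under these conditions, and extend stimulation to check for slow entry.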